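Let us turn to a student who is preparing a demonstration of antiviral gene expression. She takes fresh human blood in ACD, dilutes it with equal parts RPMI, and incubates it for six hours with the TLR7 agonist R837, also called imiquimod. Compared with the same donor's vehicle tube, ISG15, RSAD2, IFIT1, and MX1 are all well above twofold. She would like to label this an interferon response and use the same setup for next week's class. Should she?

Remember when this assay defies the textbook. Put an oligonucleotide such as CpG-C or ORN-8L into ACD blood for six hours, and you should expect mostly IL-1/NF-κB genes, without the interferon it elicits from purified mononuclear cells. Now look at her reagent. Imiquimod is a small molecule, as is R848, and both induce interferon in that same blood. Her ordinary reading is right, so she labels the result and keeps her protocol. Laboratories do not all agree on these patterns, so always check yours against a matched vehicle tube, just as she did.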